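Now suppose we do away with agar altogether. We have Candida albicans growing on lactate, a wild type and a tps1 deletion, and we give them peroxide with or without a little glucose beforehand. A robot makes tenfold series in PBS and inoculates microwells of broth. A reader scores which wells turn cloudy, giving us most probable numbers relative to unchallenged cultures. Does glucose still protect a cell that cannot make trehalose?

You can't tell yet, because a clear well doesn't reveal what killed the cells. This mutant dies in PBS itself, apparently from hypoosmotic shock. Dividing by unchallenged cultures cancels that only if challenged cells lose the same fraction, and glucose or injury may shift it enough to reverse your answer.

So have the robot run every strain and treatment through PBS, broth and 1 M sorbitol, waiting as long as your slowest run. Compare recovery against broth. If sorbitol holds up, use it for every dilution and wash, controls included, and measure protection again.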